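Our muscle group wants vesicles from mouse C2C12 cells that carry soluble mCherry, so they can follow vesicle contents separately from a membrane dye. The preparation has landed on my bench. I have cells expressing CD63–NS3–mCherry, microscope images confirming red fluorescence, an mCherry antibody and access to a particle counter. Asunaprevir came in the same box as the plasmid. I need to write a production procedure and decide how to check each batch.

I must leave asunaprevir out of the production medium. It is tempting to hold the fusion together during sorting and release it later, but cargo packaged that way remains nearly all tethered. Washed vesicles do not appreciably resume cutting within 72 hours at either 22 or 37°C. Leftover drug may not be the whole explanation, since drug-free vesicles stall too. My red signal would simply be a second membrane label. Left uninhibited, NS3 seems to act slowly enough for both packaging and release.

That gives me the following procedure.

1. I grow the expressing cells without serum or inhibitor at 37°C, checking that they stay healthy.
2. I keep two small side dishes. One receives 3 µM asunaprevir and should give nearly pure fusion. The other expresses mCherry without an anchor and should load next to nothing.
3. I collect medium after 48 hours and purify at 4°C, using differential centrifugation, an iodixanol float and a PBS wash.
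4. I test the vesicles that day or bank them at −80°C. There is no maturation step.
5. I blot lysates and vesicles for mCherry. Released protein runs at its own mass plus residual tags, and fusion runs around 60 kDa higher, varying with glycosylation and construct.
6. I compute free/(free + fusion), then free signal divided by particles loaded. The latter exposes cutting that happened too early for good packaging.
7. I digest aliquots with proteinase K, with and without detergent. Enclosed mCherry should be protected only while membranes are intact, though this protein can resist digestion, so the detergent control has to work.

I am extrapolating from blots of Cre in 293 cells. My first batch therefore needs a comparison with the inhibited dish and a warm time course on one aliquot. If little is freed, I will alter culture conditions or try a C-terminally cleaving DnaB mini-intein. Any remaining fusion will still fluoresce, which the imaging group needs to know.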